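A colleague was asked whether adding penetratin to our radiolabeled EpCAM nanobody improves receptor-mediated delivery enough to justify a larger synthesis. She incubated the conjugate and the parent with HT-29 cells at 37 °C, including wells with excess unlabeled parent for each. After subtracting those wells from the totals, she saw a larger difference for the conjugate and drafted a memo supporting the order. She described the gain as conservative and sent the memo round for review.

Postpone the order until the conjugate has been tested on EpCAM-negative cells both with and without blocker, and deduct any reduction found there from the claimed delivery.

The memo treats everything the blocker removes as EpCAM binding. That is usually reasonable for the parent. With penetratin attached, however, unlabeled parent can also remove receptor-independent binding. This error would favor the conjugate and could account for some or all of its advantage, so "conservative" should be deleted.

For the repeat, first set up HT-29 beside a negative line, preferably its own EpCAM knockout. Give each line blocked and unblocked wells, with equal cell amounts and the same tracer concentration, blocker concentration, incubation time and temperature. Put the parent tracer through this design as well, confirming that it is almost fully blocked on HT-29 and scarcely binds the negative cells.

Next, strip the surface activity with cold acid and count it separately from the internalized activity, since delivery is the question. Record both as percentages of added activity per matched cell amount.

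For each tracer, compute (HT-29 total − HT-29 blocked) − (negative total − negative blocked), with uncertainty from all four terms. Dividing by HT-29 total gives the specific fraction. If the negative line is unaffected by blocker, her original arithmetic holds.

Then examine what remains after blocking. Matching residuals on the two lines lend confidence. More on HT-29 points to incomplete competition or a different background, which calls for a blocker titration on both lines and an estimate marked as approximate.

Base the purchase on whether the conjugate's corrected internalized activity clearly exceeds the parent's. A narrow margin should not decide it, because the correction has little evidence behind it and no formal validation. Should we try another peptide or the D-form instead, it will need these controls afresh.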